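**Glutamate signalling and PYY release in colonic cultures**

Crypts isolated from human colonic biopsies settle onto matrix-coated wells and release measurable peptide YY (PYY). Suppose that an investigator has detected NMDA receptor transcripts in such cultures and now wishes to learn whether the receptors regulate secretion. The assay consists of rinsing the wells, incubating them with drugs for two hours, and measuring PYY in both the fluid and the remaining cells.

Although Mg²⁺ blocks resting NMDA receptors, it should stay in the buffer until the cultures are shown to tolerate less. Without it, established crypts can detach rapidly, probably because calcium supports integrin binding poorly. Tolerance in GLUTag cells does not predict crypt behaviour. Loss during rinsing weakens the signal, while loss during incubation can inflate percentage secretion, 100 × supernatant / (supernatant + lysate). The evidence is anecdotal and no safe threshold is established, so validate the following procedure locally.

1. Use complete saline for all rinses and as the incubation default. It contains, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES (pH 7.4). Supplement it with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Rehearse the entire assay on spare wells at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Count crypts in marked fields at the start and end, and measure LDH leakage, basal secretion and the response to forskolin/IBMX. Select the lowest concentration that performs as well as 1.2 mM.

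3. Estimate the unblocked fraction with the neuronal approximation 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), using mM and mV. Even at 0.3 mM, only about a fifth of channels are unblocked at −60 mV. Negative findings are therefore inconclusive.

4. Where every reduction harms the cultures, try slight depolarization with KCl. Match KCl in the controls, because it evokes secretion itself. A tolerant line expressing the receptor and hormone is another option, but GLUTag cells model PYY poorly.

5. Apply antagonists both alone and with agonist plus glycine. Effects may run in either direction and depend on glycine, so try both 10 and 300 µM. GluN1 knockdown offers a specificity check.

6. Inspect attachment in each experiment and centrifuge supernatants to remove floating cells. Treat a rise in secretion as suspect whenever crypt numbers or total PYY fall.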